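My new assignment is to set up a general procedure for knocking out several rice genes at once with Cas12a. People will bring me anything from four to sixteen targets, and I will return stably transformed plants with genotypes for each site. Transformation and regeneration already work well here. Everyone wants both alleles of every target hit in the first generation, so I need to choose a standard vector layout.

The usual approach is a strongly expressed compact array that Cas12a processes for itself, but in rice this can leave most regenerants incompletely edited. Even a private ubiquitin promoter and terminal ribozymes do not reliably fix it.

My standard will therefore combine two features, since either alone falls short. The guides get a strong Pol II cassette apart from the nuclease's, and every crRNA sits between its own hammerhead and HDV ribozymes. I can chain those units by Golden Gate assembly.

With four targets, I can hope for almost complete biallelic editing. With sixteen, I should expect roughly two thirds of sites per plant, and perhaps no perfect line. For a stubborn site, I will change the guide before changing the order.

The evidence is narrow and other labs' experience is uneven, so I will validate the layout by sequencing 30 or more independent lines, particularly if we culture below 32 °C. The fraction f biallelic everywhere then sets the minimum batch size, ln(0.05)/ln(1-f), for a 95% chance of one success.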